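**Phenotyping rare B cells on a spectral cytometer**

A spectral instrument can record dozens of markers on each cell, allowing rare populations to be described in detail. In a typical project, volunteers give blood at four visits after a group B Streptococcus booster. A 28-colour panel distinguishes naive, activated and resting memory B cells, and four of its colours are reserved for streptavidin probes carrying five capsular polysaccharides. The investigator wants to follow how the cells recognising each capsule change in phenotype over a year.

Block the cells with unlabelled anti-Siglec-9 at 10 µg/mL before they meet the probes. Some B cells appear to use Siglecs to bind the α2,3-linked sialic acid on these capsules, and their phenotypes would be mixed into the vaccine response. Spectral unmixing cannot help, since the probe really is on the cell. Nor can a dump channel, a streptavidin decoy or a second colour, since the cell is a B cell attached to the polysaccharide itself.

Begin by allotting each serotype two fluorochromes. From n colours there are n(n−1)/2 pairs, so four provide five working pairs and one spare. Build every colour separately, adding streptavidin in small portions until the molar ratio of polysaccharide to streptavidin is 4:1. Quench with 28 µM biotin and spin out aggregates for five minutes at 2,500 × g.

Work on ice. Give the cells 20 minutes in PBS with viability dye and Fc block, and wash in PBS containing 0.5% BSA and 2 mM EDTA. Apply the surface panel for 20 minutes and wash again. Now add the Siglec-9 antibody. Its best timing is unknown, but 15–20 minutes with no wash is a sensible start. Set aside a tube without multimers, stain the rest for 30 minutes at a dose titrated around 2.5 µg/mL, and wash.

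Phenotype only cells that carry their serotype's two colours and lack the remaining two. Describe cross-reactive cells as a separate group, since some may be real.

The block has little published support and no standard correction exists, so run paired blocked and unblocked tubes. Cross-reactivity should diminish while single-serotype populations stay. Check that free, unmodified polysaccharide, initially 100 µg/mL for 30 minutes, suppresses only its own serotype, and include a mismatched one because free capsule can also occupy Siglecs. Finally, verify each probe on antiserum-coated beads and estimate the detection limit from the spare pair.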